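Reading hastily, I would take a shorter fitted coat on an artery's lining to mean that its sugar layer had thinned. It may really have vanished in patches. A model that presumes a coat wherever the probe presses returns a short one even on bare cells, dragging down the average.

Energy curves fitted to simulations have a related weakness. Pin the noise to sampling error alone, and the curve develops false ripples to account for every other discrepancy. Both fits manufacture features to satisfy a premise that nobody tested.

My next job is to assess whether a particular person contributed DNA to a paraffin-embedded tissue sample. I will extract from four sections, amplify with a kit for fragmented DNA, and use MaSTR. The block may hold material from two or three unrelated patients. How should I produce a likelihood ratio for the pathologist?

My premise will be the number of patients. Demand three where there are two, and I get a manufactured donor, like the coat or the ripples. That probably gives an absent person more ways to fit, if he can occupy different positions at different loci. On good DNA, one surplus donor takes non-contributors' Simple LRs above 1, while their Overall LRs remain below or near it. Fixed tissue may behave likewise, and I might wrongly suggest a mix-up.

Varying the premise is only part of the remedy here. I'll report the Overall LR, which addresses presence by averaging whole-profile ratios over positions, although it is labelled "sub-sub-source" and Simple "sub-source". I'll run both counts and disclose differences. To test my suspicion, I'll record both statistics for non-contributors against known fixed-tissue mixtures, correctly counted and miscounted by one.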